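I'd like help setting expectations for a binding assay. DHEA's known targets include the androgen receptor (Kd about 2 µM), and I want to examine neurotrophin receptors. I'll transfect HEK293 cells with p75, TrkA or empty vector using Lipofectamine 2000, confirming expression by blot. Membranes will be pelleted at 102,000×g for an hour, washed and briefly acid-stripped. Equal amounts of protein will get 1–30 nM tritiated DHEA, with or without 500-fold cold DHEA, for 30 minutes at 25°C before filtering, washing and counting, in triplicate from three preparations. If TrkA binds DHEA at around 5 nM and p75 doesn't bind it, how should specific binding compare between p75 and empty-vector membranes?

I start with what the cells go through. All three groups meet the same lipid and plasmid DNA, and two then spend the expression period making a receptor. Could that induce androgen receptor and add DHEA binding to the p75 membranes? HEK293 cells have little of it, and I see no strong reason for p75 to switch it on. Even if it did, this largely soluble protein would mostly be discarded during pelleting and washing. With a Kd of 2 µM, the remainder would be only about 0.05% occupied at 1 nM and 1.5% at 30 nM, against about 17% and 86% for TrkA. The cold excess could displace that binding, so it would count as specific, but matching the TrkA signal would take roughly 60 to 300 times as many receptors. Such weakly held ligand would also tend to leave during the filter washes. I can dismiss this.

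Next I follow a DHEA molecule through the 30-minute incubation. The cells are already broken, so it cannot induce anything, but it is lipophilic and will partition into membranes and stick to filters. That uptake should be essentially nonsaturable and similar at equal protein, so the cold-competition tubes subtract it. It adds scatter, especially at 30 nM, without favouring p75. Any endogenous displaceable sites should be shared with the empty-vector membranes.

I would therefore expect specific binding to be indistinguishable between p75 and empty-vector membranes, with both near zero or at the same low background across 1–30 nM, however strong the p75 blot. TrkA membranes, given adequate expression, should rise above that baseline in a saturable curve, half-maximal near 5 nM and at about 86% of maximum by 30 nM.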